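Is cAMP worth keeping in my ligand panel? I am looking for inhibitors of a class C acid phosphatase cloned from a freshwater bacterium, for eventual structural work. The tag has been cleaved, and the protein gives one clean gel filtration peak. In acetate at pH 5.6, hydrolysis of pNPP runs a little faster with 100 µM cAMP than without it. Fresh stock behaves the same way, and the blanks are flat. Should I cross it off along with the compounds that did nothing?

The effect of a ligand on an acid phosphatase can change direction with pH, from stimulation at the acidic optimum to inhibition at pH 8. Your faster rate hints at an interaction, so keep cAMP for now. Keep the apparently inert compounds too, since an acid-only assay can conceal their inhibition.

Repeat the whole panel at pH 5.6 and in Tris at pH 8, with matching salt, magnesium and detergent and no phosphate. Give cAMP a dose series in both. Expect the alkaline reaction to be slower, and extend it or add enzyme while staying in the linear range. Quench 60 µL in 100 µL of 3 M NaOH so that the colours are comparable, then read at 405 nm. Subtract blanks and express each rate relative to vehicle in that same buffer.

Cross off only what inhibits in neither condition, without averaging them. Follow up repeatable hits where they inhibit, checking Km at each pH and trying a second buffer.

The reversal is documented for just one enzyme and ligand, with no established mechanism, so only your own measurement can settle it for this protein.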